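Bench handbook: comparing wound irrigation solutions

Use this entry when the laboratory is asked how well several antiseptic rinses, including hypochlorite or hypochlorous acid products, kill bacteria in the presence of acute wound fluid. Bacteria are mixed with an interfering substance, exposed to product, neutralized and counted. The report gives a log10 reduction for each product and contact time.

1. Suspend the inoculum in sterile broth (casein peptone 15 g/L, soy peptone 5 g/L, sodium chloride 5 g/L, pH 7.2). This is the decisive step, because peptides appear to consume chlorine as exudate's breakdown products do. Standard diluent with low albumin can exaggerate killing by several logs.
2. Combine with an equal volume of 3 g/L bovine serum albumin and wait two minutes. Omit erythrocytes, since the dirty load can suppress killing more than exudate of similar protein content.
3. Add eight volumes of product per volume of inoculum. The resulting 2 g/L peptone and 0.3 g/L albumin stand in for acute exudate diluted tenfold.
4. Neutralize after 1, 5 and 15 minutes to distinguish delayed killing from lost activity.
5. Include the EN 13727 clean and dirty loads, which expose the load-sensitive products.
6. When possible, run pooled, centrifuged, sterile-filtered exudate in place of albumin, with bacteria in standard diluent and a partially killing product. The recipe rests on limited evidence, so a local check matters.
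7. Exclude undiluted exudate, bleeding wounds and biofilms from your conclusions, because none has been validated.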